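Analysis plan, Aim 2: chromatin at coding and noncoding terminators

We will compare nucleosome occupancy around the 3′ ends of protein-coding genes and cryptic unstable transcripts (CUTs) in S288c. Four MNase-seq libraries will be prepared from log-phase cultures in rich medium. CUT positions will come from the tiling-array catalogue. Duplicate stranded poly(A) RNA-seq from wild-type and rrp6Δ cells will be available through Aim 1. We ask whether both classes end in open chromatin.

Catalogue entries will be retested for accumulation in rrp6Δ cells and divided before any averaging. About one in five is not recovered by RNA-seq, and this minority produces most of the catalogue's slight 3′ dip, whereas CUTs called from RNA-seq have no distinct one. Pooling would therefore overstate the resemblance to genes.

Replicate-averaged coverage per ten million mapped reads will give a per-base ratio, (rrp6Δ + 1)/(wild type + 1). A hidden Markov model will identify regions raised roughly twofold or more. Calls arising from snRNAs, snoRNAs, rRNAs or genotype differences will be excluded with their overlapping entries. Same-strand calls within 450 bp will be merged, and short or weakly covered calls removed. Confirmation will require an overlap of at least 25% of the call or the entry.

Genes, confirmed CUTs and unconfirmed entries will each receive a 500 bp profile, repeated with independently mapped ends and without CUT entries near gene ends. Only confirmed CUTs will enter the comparison with genes, and a dip concentrated in the remainder will not be attributed to the class.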